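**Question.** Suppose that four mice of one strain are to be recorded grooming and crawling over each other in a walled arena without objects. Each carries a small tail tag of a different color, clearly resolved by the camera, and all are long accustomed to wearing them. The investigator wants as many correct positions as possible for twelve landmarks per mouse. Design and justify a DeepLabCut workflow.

**Model answer.** One might fear that the tags will provoke extra grooming, but these animals are already habituated.

The design should instead turn on the frequent overlap between subjects. In a chain of detection, assembly and linking, a point reaches the right track only if every stage succeeds. Entangled bodies probably defeat the later stages, so the output thins as contact increases.

Multi-animal DeepLabCut is such a chain. It would lose a groomer's head against its partner's back, or exchange the two mice, making social grooming seem rarer and sometimes reversing giver and receiver. As a matter of experience, enlarging its training set brings little improvement.

Because the group is constant, visible and tagged, a single-animal project can recover more correct keypoints. Set `multianimal=False` and define 48 parts, one per mouse and landmark, such as `blue_nose`. Keep skeleton links inside each animal. Label all four by their tags, favoring contact scenes, and continue in rounds of about 200 frames until held-out accuracy no longer climbs.

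The advantage rests on limited work with version 2.2.3, so validate on hand-labeled crowded and uncrowded scenes withheld from training. Accept a point only if its identity and body part are right and it lies within a chosen distance. Divide by all ground-truth points, and count misplaced points, wrong parts and wrong identities separately, since this mode can increase the first two.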